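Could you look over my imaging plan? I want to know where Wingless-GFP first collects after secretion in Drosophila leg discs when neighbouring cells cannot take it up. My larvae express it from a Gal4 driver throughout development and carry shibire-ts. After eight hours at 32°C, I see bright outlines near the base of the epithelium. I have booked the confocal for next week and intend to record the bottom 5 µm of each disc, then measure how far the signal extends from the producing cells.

Change the expression schedule before choosing a depth. Your discs contained Wingless-GFP for days before the block, so those outlines could reflect redistributed old protein or a large accumulated dose. In wing discs, constitutively expressed Hedgehog builds up on basal membranes under a Dynamin block, whereas Hedgehog induced with the block forms apically biased puncta without that buildup. The apical bias is qualitative, and Wingless may differ, so make the comparison yourself.

1. Add Gal80ts and raise the larvae at 18°C. Supply wild-type Dynamin and a fluorescent marker in the producing cells.
2. Shift to 32°C to start expression and the block together. Fix at 8 and 24 hours, working quickly because cooling can release the block.
3. Process uninduced discs, induced but unblocked discs, and your present constitutive discs alongside them. That last group tests whether expression history changes the location.
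4. Stain with phalloidin and image the whole depth, including the lumen, in steps of about 0.5 µm. Select display planes from XZ views, and check whether peripodial cells express the construct.
5. Choose intensity and volume thresholds that leave few particles in uninduced discs, trying a minimum of 0.03 µm³ first. Do not count particles where the signal is continuous.
6. Measure each particle's shortest 3D distance to the marked source. Divide binned counts by the disc's total before averaging, and compare per-disc medians and 90th percentiles.
7. Score particles against cortical actin in orthogonal views. An effective block should move them towards cell surfaces.

If the basal outlines occur only with lifelong expression, they are a poor guide to fresh protein. If they also follow induction, exclude leaky expression at 18°C before accepting them. Either way, you will have located accumulation without establishing the route taken.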